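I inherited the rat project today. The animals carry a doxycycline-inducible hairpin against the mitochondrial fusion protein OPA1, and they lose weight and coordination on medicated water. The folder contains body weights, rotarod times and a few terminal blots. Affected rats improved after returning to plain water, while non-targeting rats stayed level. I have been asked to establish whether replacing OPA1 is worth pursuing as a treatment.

These curves arise from one bottle change that does two things: it lets the hairpin fade, and it ends exposure to a drug that impairs mitochondrial protein synthesis. Rats low in OPA1 might be unusually sensitive to that drug. My non-targeting rats have normal OPA1, so their flat curves can't settle it.

What I need most is OPA1 replacement with the medicated water left in place. I'll make a hairpin-resistant cDNA, pick an AAV that reaches the affected neurons, and pilot for near-normal expression while watching for cardiac excess. Then I'll randomize impaired rats, matched on rotarod time, to that vector or an empty one. Plain-water, uninduced, medicated non-targeting and healthy injected groups will run beside them.

I'll follow weight and coordination for roughly twelve weeks, sampling nervous tissue, heart and muscle at the start, early on and at the end for OPA1, mitochondrial shape and, where relevant, neuron counts. Gains under doxycycline would favor replacement. If there are none, I must examine delivery, toxicity and earlier neuron loss before blaming the drug.

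Other groups' results conflict, and rats may differ from mice. I should test doxycycline in animals made OPA1-deficient without it.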